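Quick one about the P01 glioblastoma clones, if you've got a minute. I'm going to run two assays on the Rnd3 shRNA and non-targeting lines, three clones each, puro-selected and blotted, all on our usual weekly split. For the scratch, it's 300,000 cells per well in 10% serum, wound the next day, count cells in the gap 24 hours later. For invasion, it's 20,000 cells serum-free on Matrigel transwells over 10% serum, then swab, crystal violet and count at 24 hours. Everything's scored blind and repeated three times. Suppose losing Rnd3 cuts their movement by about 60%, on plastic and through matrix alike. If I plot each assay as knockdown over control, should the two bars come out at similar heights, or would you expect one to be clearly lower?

The scratch sits in 10% serum for 24 hours, so some cells in the gap will have arrived and then divided, while the transwell cells start serum-free. That could separate the bars if Rnd3 loss changed proliferation substantially. But all your clones keep to the same weekly split, which argues against a large growth difference, and a day gives a small one little time to build up.

As a rough estimate, with a doubling time of two to three days, numbers rise by 25–40% during the assay. The control divides too, so only the difference affects your ratio. Even if the knockdown grew 20% more slowly, the scratch bar would only shift from 0.40 to about 0.38, which will be lost in the variation between clones.

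So I'd expect similar heights, both around 0.4 of control. Matrigel will reduce the absolute number getting through, but that cancels when you normalise each assay to its own control. Plot the individual clones over the bars to show the spread.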